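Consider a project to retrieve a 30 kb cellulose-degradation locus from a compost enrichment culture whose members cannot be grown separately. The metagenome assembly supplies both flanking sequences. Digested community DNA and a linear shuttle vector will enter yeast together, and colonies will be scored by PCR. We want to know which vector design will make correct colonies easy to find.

Colonies arise mainly from capture (C) or surviving reclosed vector (E), so the correct fraction is approximately C/(C + E).

Lowering E calls for cutting between the ADH1 promoter and URA3, making reclosure lethal on 5-fluoroorotic acid.

Raising C probably requires longer homology, but that gap holds only about 130 bp.

Therefore the homology belongs outside: 1 kb left arm, promoter, cut, URA3, 1 kb right arm, both in genomic orientation. Capture now deletes the cassette and permits survival, while reclosure still kills.

Evidence is too sparse to predict yields, so measure yours in a pilot transformation.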